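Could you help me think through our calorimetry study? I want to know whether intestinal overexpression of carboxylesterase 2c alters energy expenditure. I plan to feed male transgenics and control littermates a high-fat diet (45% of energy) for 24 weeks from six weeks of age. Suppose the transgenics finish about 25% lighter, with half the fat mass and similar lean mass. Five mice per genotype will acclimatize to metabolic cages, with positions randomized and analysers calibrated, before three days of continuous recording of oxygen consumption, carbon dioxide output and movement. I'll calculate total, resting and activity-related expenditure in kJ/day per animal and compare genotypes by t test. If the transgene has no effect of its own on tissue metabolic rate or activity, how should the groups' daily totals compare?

The transgenics should expend somewhat less per day, by roughly 5-15%, even if the transgene has no metabolic effect of its own.

Similar lean mass makes it tempting to expect equal totals, since lean tissue accounts for most expenditure. That would hold if the fat difference were small, but yours is large. As a rough illustration, a 44 g control with 22 g of fat would be compared with a 33 g transgenic with 11 g, each having 22 g of lean tissue. If a gram of fat uses about a fifth as much energy as a gram of lean, the transgenic's resting expenditure is about 8% lower. The same movement also costs less in a lighter body. On a total near 50 kJ/day, expect a gap of a few kJ, which five mice per group could easily miss.

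Your t test therefore mixes body size with any effect of genotype. Lower totals would not show suppressed metabolism, and equal totals could conceal a real increase. Dividing by body weight overcorrects and would make the transgenics look hypermetabolic.

Analyse expenditure by ANCOVA with lean and fat mass as covariates, using more animals. Because fat mass will barely overlap between genotypes, that adjustment will still be uncertain. The cleanest comparison is to run calorimetry in the first week or two of the diet, before weights diverge, and record food intake alongside it.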